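What can repeated simulations of one protein say about which model of atomic forces is best? They give tidy error bars, yet another protein may reverse the ranking, because proteins can differ more than the models do. Repeats reveal only the uncertainty in whatever was allowed to change between them.

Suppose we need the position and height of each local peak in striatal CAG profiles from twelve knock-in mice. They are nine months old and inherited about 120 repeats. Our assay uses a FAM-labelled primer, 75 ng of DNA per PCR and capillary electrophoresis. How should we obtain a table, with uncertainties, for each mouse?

Every detail in a trace descends from one preparation, and error estimated within a preparation omits whatever would change in the next. A PCR is our single protein: reinjecting or refitting it would give narrow intervals and could pass chance bumps off as cell populations. The simulator needs more proteins, but more mice won't help us, since our claims concern individuals.

Even with about 10,000 genomes in the tube, local peaks change position and height between PCRs, possibly because few long templates amplify. Each animal therefore needs independent reactions. The evidence is limited, so treat these counts as starting points.

1. Pilot about eight PCRs on a few representative samples, and reinject one product to isolate instrument noise.
2. Run at least three to five PCRs per mouse, each with its own capillary run.
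3. Normalize traces to total area, fit Gaussians to their envelopes, and match peaks using a tolerance well below their spacing.
4. Report each peak's mean position and height, their standard deviations, and how many reactions showed it. Flag inconsistent peaks.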